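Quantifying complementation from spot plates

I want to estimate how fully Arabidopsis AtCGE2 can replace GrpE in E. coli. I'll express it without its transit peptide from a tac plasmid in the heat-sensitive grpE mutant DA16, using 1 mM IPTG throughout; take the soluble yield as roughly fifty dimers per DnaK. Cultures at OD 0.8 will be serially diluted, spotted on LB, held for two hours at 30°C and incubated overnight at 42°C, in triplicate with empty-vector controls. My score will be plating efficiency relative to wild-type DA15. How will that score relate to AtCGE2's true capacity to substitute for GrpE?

GrpE releases ADP from DnaK, allowing ATP to bind and the client protein to leave. Folding depends on the timing of that cycle: too little exchange stalls it, while too much makes DnaK drop clients prematurely. Cells normally have less than one GrpE dimer per DnaK, and a large excess of even native GrpE impairs the system.

Fifty dimers per DnaK is roughly a hundred times the normal ratio or more. If AtCGE2 works well on DnaK, that should be inhibitory, especially at 42°C, where growth depends heavily on DnaK. Neither DA15 nor the empty-vector control shares this burden.

Your score will therefore probably underestimate AtCGE2's capacity, and could sit near the empty-vector value even if the protein is fully competent. A weak exchange factor might actually benefit from the excess, so you cannot simply correct the number.

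Titrate IPTG from zero upwards, since tac leakiness alone may suffice, and run E. coli GrpE from the same vector. Include 30°C plates, and compare rescue at similar, near-native soluble protein levels.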